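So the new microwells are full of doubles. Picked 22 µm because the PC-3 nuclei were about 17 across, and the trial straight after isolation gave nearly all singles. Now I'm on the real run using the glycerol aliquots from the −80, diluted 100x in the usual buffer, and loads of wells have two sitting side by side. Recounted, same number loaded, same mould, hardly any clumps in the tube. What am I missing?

Your stored nuclei are probably smaller than the fresh ones you sized the wells for. Two 17 µm nuclei can't sit side by side in a 22 µm well without considerable squashing, whereas two of 11 to 12 µm just about can. Freezing in concentrated glycerol can leave nuclei roughly a quarter narrower and a third shorter, even after a 100x dilution has removed nearly all the glycerol. The amount may differ for PC-3 and your storage medium, so check before redesigning.

Measure about 50 thawed nuclei on plain glass in your loading buffer and compare them with the trial images. Measure some pairs in the wells too, because the wells may be selecting the small end of the population. If they are around 11 to 13 µm, you have your answer. If they're still 17 µm, measure the wells in this cast, since the openings may be wider than intended, and check with a DNA stain that the pairs aren't single lobed or folded nuclei.

Assuming they have shrunk, wash an aliquot at about 500 g for 5 minutes, resuspend in the usual buffer and measure at 0, 15, 30 and 60 minutes. Don't count on the size recovering, but if it does, build that wait in before loading. Check that the buffer really matches the trial as well, because extra magnesium, calcium or polyamines will compact nuclei. Putting fresh nuclei into today's buffer separates a buffer problem from a storage one.

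If they stay small, either return to fresh nuclei or make wells about 1.3 times the thawed diameter, which is the ratio that worked before. That means 15 to 16 µm for 12 µm nuclei, though a wide spread may need more than one well size. Make the depth about one thawed nuclear height, measured from a calibrated image stack, to discourage stacking.

To get something from today's run, load a third to a half as many, shorten the settling time, rinse gently and exclude the remaining doubles, accepting more empty wells. If you're measuring size or mechanics, keep fresh and frozen results separate, since shrinkage packs the chromatin more densely and may make the nuclei stiffer.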